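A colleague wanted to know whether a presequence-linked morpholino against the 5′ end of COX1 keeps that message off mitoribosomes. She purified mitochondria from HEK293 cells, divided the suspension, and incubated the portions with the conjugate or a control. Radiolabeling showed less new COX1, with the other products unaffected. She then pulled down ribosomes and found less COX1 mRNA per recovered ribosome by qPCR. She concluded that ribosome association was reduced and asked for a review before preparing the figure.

Her reading is sound, and she can proceed with the usual analysis.

A weaker pull-down signal can mislead when this morpholino is given to living human cells. There, total COX1 mRNA can fall fast and far, although the reagent does not cut RNA and an internal-site morpholino causes no such loss. The bound fold change must then be divided by the input fold change, or depletion will exaggerate the loading defect. Impaired translation is the suspected cause, though ribosome inhibitors decrease, increase or leave this mRNA unchanged in different labs, for reasons nobody has established.

She, however, added the conjugate after purifying the mitochondria. Silencing in isolated organelles leaves mRNA levels unchanged, so that source of error is absent. She has also confirmed the block directly by labeling newly made protein.

The remaining work is routine.

1. She should confirm that the portions contained equal amounts of mitochondria and that the no-reverse-transcriptase controls show negligible signal from mitochondrial DNA.
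2. For each pull-down, she should subtract the control COX1 Ct from the treated COX1 Ct and calculate 2^(−ΔCt), provided amplification is close to doubling each cycle.
3. She should divide that value by the treated-to-control ratio of recovered ribosomes, as she has already done.
4. She should plot independent preparations with their spread, place the labeling result alongside, and report reduced association of COX1 mRNA with ribosomes in isolated mitochondria.

This conclusion needs neither a three-day RNA time course nor a ribosome inhibitor series. If she later treats intact cells, she should check total RNA for each target there, because responses vary among transcripts and may vary among systems. The present figure can go ahead as planned.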